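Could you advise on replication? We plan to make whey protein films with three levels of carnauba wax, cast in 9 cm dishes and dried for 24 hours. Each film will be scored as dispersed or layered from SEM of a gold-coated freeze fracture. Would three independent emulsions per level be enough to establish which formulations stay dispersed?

Before counting batches, consider that your score judges what a region is made of from how it breaks. Different substances can form one continuous fracture face, and replication cannot correct a boundary that is missed every time.

Here, carnauba globules would earn a "dispersed" score while wax-rich faces might go unseen. Pea protein–candelilla films can mislead in just this way, probably because SEM mainly registers relief. Whether your films do needs checking.

Three emulsions per level is a reasonable start, provided you change the scoring. Add Sudan III to the wax before emulsifying. From every batch, examine cross-sections by differential interference contrast at about 200×, beside a wax-free control, looking for dyed bands at either edge. Survey several SEM fields on the air side and on the underside at 1000–2500×, treating fields as subsamples. Count a batch as dispersed only when colour extends through its thickness and neither surface contradicts that.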